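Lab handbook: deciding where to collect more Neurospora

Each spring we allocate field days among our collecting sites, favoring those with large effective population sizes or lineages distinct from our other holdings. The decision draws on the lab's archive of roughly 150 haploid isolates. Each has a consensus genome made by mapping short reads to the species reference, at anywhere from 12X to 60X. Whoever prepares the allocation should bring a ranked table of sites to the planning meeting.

Rank size using Ne ≈ π/(2μ), the neutral equilibrium approximation for haploids, with μ per site per generation. Judge distinctness using Dxy alongside π. Both can reflect sequencing effort, so steps 3 and 4 matter most.

1. Clean isolates individually to limit false differences and duplicated ancestry. Remove reads below mapping quality 20, calls below consensus quality 30, heterozygous calls, bases within 5 bp of indels and long tracts shared with relatives.

2. Divide each pair's differences by all bases called in both, including invariant bases. Do not demand calls across the archive. Every added isolate gives a variable position another chance to fail, leaving mostly reference-like sequence.

3. Chart depth against distance to the reference and average distance to a fixed panel. Shallow isolates can seem deceptively similar despite excellent completeness. Use a panel about equally related to every population to keep ancestry out of the trend.

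4. Retain isolates beyond the depth where distance stops climbing appreciably. This controls the bias while preserving variable regions. Support for the procedure comes from a narrow range of data, so inspect our own curve.

5. Average retained distances within populations for π and between them for Dxy. Work by chromosome arm to expose regional oddities.

6. Where fewer than two isolates survive, divide that population's π by the π of equally shallow isolates from one well-sampled population, over matching regions. Both then carry similar bias. List these ratios separately, without Ne.

7. Redraw the chart, because some slope may persist. If it could reorder the ranking, multiply distances by f(standard depth)/f(observed depth), with f the fitted curve.

8. Audit any extra site filter by tightening it stepwise and following polymorphic sites, π and reference distance. Falling per-site values reveal selective loss that a flat chart would conceal.

9. Rerun without admixed tracts or inverted chromosomes, which can raise diversity. Then rank, trusting the order more than absolute Ne.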